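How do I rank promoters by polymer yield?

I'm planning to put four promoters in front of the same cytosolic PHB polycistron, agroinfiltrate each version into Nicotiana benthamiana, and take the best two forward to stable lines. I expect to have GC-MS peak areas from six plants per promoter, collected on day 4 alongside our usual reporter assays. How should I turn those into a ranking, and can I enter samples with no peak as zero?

A day-4 PHB reading can be blank for a cytosolic pathway that works, even though reporters are at their peak. Entering zeros could therefore eliminate a good promoter. Support for this early blank is slim and no detection limit is known, but I would change the collection before thinking about statistics.

**Infiltrate the same leaves again on day 5, with identical mixtures, and harvest on day 13.** That produces quantifiable polymer at a cost of eight more days after the repeat. Nobody has separated the contribution of time from that of the second infiltration, so retain both.

Start with mature leaves on four- to five-week-old plants, using equal parts pathway and P19 cultures at one OD600 (0.5 or 1.0). Pathway-free controls get the same two treatments. Record any leaf damage, as tolerance isn't established. Also take day-5 samples, because promoter strength may shift the timing.

For the measurement, weigh 20–250 mg of tissue. Give it three one-hour extractions at 55 °C, the first in 4 mL methanol and the next two in 4 mL ethanol. To the residue add 500 μL chloroform, 1.7 mL ethanol, 0.2 mL HCl and 2 μL methyl 3-hydroxyvalerate, and hold at 100 °C for four hours. Separate the phases with 4 mL of 0.9 M NaCl, then silylate 25 μL from the bottom layer. Divide the m/z 189 area (PHB) by the m/z 203 area (internal standard), convert using a pure-PHB calibration, and divide by tissue mass.

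Report missing peaks as not detected. If all are missing, a leaf sample spiked with PHB will tell you whether to investigate the assay or the constructs. Don't exclude a promoter over a negative day-13 western, as enzymes can be undetectable under conditions that produce polymer.

To shorten later screens, measure one reference construct on day 5 and on day 13 with and without the repeat. Similar late yields mean you can skip the repeat.

For now, unless all four are quantifiable early or the leaves are failing, choose your two promoters by mean day-13 PHB per gram.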